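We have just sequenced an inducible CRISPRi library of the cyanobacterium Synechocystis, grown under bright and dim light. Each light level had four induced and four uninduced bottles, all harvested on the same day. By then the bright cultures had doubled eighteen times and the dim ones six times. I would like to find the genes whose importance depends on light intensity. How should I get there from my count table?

Your first hit list could easily confuse time with light. Guides that stop depleting look costlier per generation in the dim bottles, while slow knockdown has the reverse effect. Four agreeing replicates cannot exclude either bias.

Start by graphing bright against dim log2 fold changes. If they follow a line of slope three, scaling by generations is enough.

Failing that, express everything as counts per million and drop poorly represented guides. Let b be a guide's uninduced average at that light level, x its induced value, and m either 18 or 6. Its strain doubled about n = m + log2((x + 0.5)/b) times. Pass all eight induced columns together through limma's normalizeBetweenArrays with method="cyclicloess" to get n*. Replace only the induced counts with b × 2^(n* − m), rescaled to each bottle's read total and rounded.

Now graph them again and test the DESeq2 interaction in ~ light * exposure. Use generations of induction if the slope is three, but a yes/no induction term if it is about one, to avoid adjusting twice.

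Evidence for this correction is limited, and it could remove a real, broad effect of light. Grow key knockdowns separately at both intensities to check.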